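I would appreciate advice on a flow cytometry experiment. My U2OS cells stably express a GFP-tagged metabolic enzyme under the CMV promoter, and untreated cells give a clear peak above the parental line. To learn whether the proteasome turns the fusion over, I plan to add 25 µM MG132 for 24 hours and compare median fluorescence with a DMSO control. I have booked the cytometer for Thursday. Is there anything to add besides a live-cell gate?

Add a matched well for RNA at every dose and time. Fluorescence reflects synthesis as well as removal, just as a Western band does. CMV-driven mRNA can decline during long, high-dose MG132 exposure, so your peak could move severalfold toward the dim end even if the fusion is a proteasome substrate. Gating on live cells will not correct that.

Start with 1–10 µM for 2–8 hours. Use the lowest exposure at which a blot shows polyubiquitin building up while viability and fusion mRNA hold steady. For RT-qPCR, digest DNA, include reactions without reverse transcriptase, and confirm that the references do not shift at equal RNA input. Compare 2^(−ΔΔCt) with the fold change in background-subtracted fluorescence.

If both decrease, degradation is still an open question, and you need a short chase. Slower loss with MG132 and with epoxomicin would support it. Also measure mRNA from an unrelated reporter in the same vector to look for promoter-level or global effects.

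This warning rests on little evidence, and CMV expression can rise instead, so establish the direction in your U2OS line.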